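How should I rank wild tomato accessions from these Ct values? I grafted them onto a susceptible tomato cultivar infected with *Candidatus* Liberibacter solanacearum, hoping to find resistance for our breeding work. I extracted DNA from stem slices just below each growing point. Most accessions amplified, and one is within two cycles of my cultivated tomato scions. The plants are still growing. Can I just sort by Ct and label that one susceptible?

Hold off, because your slices may contain DNA delivered by the rootstock, including DNA from dead bacteria. In citrus on Liberibacter-infected stocks, apical stems sometimes read as strongly as susceptible controls even though the leaves remain negative and the wood passes on no infection. I cannot promise that tomato behaves likewise, but you can check.

Verify infection in each stock, and put your cultivated scions through everything that follows. Extract midribs and young leaves on several dates, keeping stem tissue out of those tubes. Next, graft shoot tips onto healthy susceptible tomatoes, saving part of each tip for qPCR, and follow the recipients' leaves. A failed graft is missing data. Once you have taken those tips, cut the scions back, leaving a bud, and test the regrowth. Let the controls set your waiting times, since citrus schedules will not carry over.

Label an accession susceptible if its leaves are reproducibly infected or it transmits like the cultivar. If leaves, regrowth, and recipients stay negative while controls turn positive, retain it and record the stem signal separately.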